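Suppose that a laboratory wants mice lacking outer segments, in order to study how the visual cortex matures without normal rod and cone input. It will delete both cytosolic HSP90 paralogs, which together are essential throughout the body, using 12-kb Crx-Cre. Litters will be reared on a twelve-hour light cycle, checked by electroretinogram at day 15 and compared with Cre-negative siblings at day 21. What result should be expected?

The design trusts a single genetic switch to confine a lesion to one kind of cell. Such switches earn their reputations from limited surveys, and populations left out of the survey may respond as well. Their contribution then passes for that of the target. Bacteriologists meet this when staphylococci already resident in a mouse share the typing profile of an introduced strain and are counted as its descendants.

Here the uncounted populations are the retinal pigment epithelium and parts of the brain, where the 12-kb transgene is also active. Expect retinal whorls by day 9, stunting and misaligned teeth by day 21, and early death. Cortical changes caused by illness or deletion in the brain could be mistaken for effects of lost vision. The electroretinogram will give no warning, since it will be severely impaired just as intended.

The appropriate driver is the 219-kb BAC-Crx-Cre, with which this deletion blocks outer segment formation while preserving retinal layering and body growth. Confirm the construct with the supplier and cross it to a tdTomato reporter. Check for labelled photoreceptors and unlabelled pigment epithelium, and inspect bipolar cells and the brain's visual pathway before breeding the experimental litters.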